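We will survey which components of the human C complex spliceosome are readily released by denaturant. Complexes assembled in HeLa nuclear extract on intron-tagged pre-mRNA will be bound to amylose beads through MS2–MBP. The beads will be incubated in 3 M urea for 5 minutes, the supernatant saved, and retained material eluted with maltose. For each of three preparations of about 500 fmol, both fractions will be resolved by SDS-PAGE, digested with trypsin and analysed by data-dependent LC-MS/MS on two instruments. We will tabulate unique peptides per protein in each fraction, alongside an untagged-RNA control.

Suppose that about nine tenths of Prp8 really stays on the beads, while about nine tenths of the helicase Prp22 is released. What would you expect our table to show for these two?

A Prp8 molecule spends five minutes in urea and usually stays with the tethered RNA until maltose releases it, whereas a Prp22 molecule usually leaves in the supernatant. Once the fractions are separated, later unfolding cannot change that assignment. Waiting in urea could carbamylate lysines, but this is slow in fresh, cool solution and should cost few identifications unless the sample is heated before loading.

Each protein is then digested, and its peptides compete for selection in the spectrometer. A peptide counts once however abundant it is, so counts level off as the amount rises. Assuming one copy per complex, the major fraction holds about 450 fmol and the minor about 50 fmol before losses. Both proteins are large, roughly 270 kDa for Prp8 and 140 kDa for Prp22, so even 50 fmol should yield many peptides.

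Could this misidentify the richer fraction? Each protein is being compared with itself, so reversal would require recovery or sampling to differ enough to offset a ninefold excess. That is unlikely with comparable gel processing, although saturation could narrow the gap considerably on a very sensitive instrument.

The table should therefore show both proteins in both fractions, with more Prp8 peptides in the maltose eluate, more Prp22 peptides in the urea supernatant, and few or none in the untagged control. As a rough illustration, Prp8 might give 90 retained against 40 released, and Prp22 might give 15 against 45. The counts should give the correct direction, but estimating the nine-to-one split would require peptide intensities or immunoblots.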